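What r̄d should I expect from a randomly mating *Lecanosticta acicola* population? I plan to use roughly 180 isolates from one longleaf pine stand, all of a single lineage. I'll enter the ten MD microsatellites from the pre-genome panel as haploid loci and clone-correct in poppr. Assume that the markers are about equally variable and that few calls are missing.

Best answer: People will warn you about pooling lineages, but you have only one.

The textbook expectation of zero needs each column to be a separate draw, and markers designed without a genome carry no such assurance. An average of pairwise correlations rises whenever some pairs are tied together by construction. Since r̄d is essentially that kind of average, markers occupying the same DNA will make your sexual population look somewhat clonal, even after clone correction.

Two of your 45 pairs are tied in this way. According to the one reference assembly examined, MD11 nests within MD1, while MD6 and MD10 overlap. Perfect redundancy would give about 2/45, so expect something up to roughly 0.04, and less if the association is partial. That figure comes from the formula and hasn't been measured, but with your sample size it could well be significant.

To remove this offset, delete one column from each pair, keeping whichever scores more cleanly. Do so before identifying multilocus genotypes, make sure that the genotype accumulation curve still plateaus, and then clone-correct and run 999 permutations. If those eight markers are otherwise unlinked, random mating should give a value near zero.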